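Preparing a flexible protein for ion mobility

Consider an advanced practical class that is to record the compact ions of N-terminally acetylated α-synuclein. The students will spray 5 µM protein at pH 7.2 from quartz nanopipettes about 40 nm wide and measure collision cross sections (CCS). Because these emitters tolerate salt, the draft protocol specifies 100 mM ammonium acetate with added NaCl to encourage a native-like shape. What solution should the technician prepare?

A class following the draft could find almost no compact ions and wrongly conclude that the protein cannot produce them. This disordered chain has oppositely charged ends, and raising ionic strength can shift its ions towards higher charge and larger CCS. With NaCl, the direction reflects expansion in solution and is not set by sodium adducts. Screening of the attraction between the ends is the likely cause.

The remedy is to omit NaCl and lower the ammonium acetate to 20 mM. The dilution alone can reduce mean CCS by about a tenth. Some extended ions remain, and this solution is far from physiological.

Use gentle conditions. On a Synapt HDMS, a 1.0 kV capillary, 30 °C source, 18 V cone and 5 V trap are workable. Have each group also spray one 100 mM sample at matched pH and settings, then compare the intensity-weighted CCS distributions summed over all charge states.

The technician should prepare NaCl-free 20 mM ammonium acetate as the working solution and reserve the stronger buffer for confirming the direction.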